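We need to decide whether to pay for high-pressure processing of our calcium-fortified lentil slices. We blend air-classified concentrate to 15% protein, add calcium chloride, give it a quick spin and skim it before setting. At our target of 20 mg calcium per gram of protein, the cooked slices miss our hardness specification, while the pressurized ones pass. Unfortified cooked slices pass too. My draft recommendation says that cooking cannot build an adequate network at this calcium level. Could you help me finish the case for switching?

Hardness reflects the holes in a gel as well as the network around them. Calcium can weakly gel your raw mix so that air survives the spin. Cooking merges that air into voids, while pressure shrinks it. You might therefore be paying to solve a problem that a change in mixing order could fix. Run these checks on fortified and unfortified batches first.

1. Measure the raw mixes' storage and loss moduli, G′ and G″. If G″/G′ is below one, air may be retained. A G′ of only tens of pascals can suffice.
2. Set them by both processes. Using a roughened plate, find the linear range with a strain sweep and compare G′ at 1 rad/s.
3. Compress matching cores twice. Record hardness and cohesiveness, the second force area divided by the first.
4. Photograph cut faces from every treatment. Electron micrographs show too small an area.
5. Read these together, because this comparison matters most. Lower hardness and cohesiveness with steady G′ and larger voids suggest defects. Lower G′ and hardness without voids support your draft. A rise in both supports reinforcement.
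6. If voids differ, degas before adding calcium, remix gently after any centrifuging, and stir the calcium in gently. This remedy is unvalidated, and coarse aggregation may also soften gels, so confirm that voids decrease and see whether hardness recovers.

Measure pH too, since calcium chloride lowers it, and add a pH-matched control if you want calcium's own effect. Weigh any liquid expelled during setting. Losing a mass fraction s raises protein concentration from c to at most c/(1 − s), so the pressurized slices may owe some firmness to lost yield.

If the degassed, cooked slices meet specification, price that route first. If they are free of voids and still fail, your case for pressure is much stronger.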